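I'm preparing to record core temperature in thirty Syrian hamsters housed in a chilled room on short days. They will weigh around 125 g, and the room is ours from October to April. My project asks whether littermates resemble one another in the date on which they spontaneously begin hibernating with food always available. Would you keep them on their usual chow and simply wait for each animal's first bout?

Onset dates come from each animal's temperature trace, as the time from entering the cold to its first deep torpor. With cold and short days alone, expect about three months. That becomes a problem when someone just needs hibernators quickly, and three weeks of acclimation followed by stepped food restriction can then bring it down to about one month.

Your subject, however, is spontaneous onset with food available, so rationing would replace the very thing you want to measure. Keep the hoppers full, record through April and compare littermates as planned.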